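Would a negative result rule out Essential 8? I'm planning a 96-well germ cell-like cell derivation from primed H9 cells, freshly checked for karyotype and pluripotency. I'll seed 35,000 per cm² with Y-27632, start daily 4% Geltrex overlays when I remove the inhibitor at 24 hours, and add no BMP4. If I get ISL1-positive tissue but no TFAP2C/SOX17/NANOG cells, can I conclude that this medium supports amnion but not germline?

Best answer. Many people would suspect a deteriorated stock, but your fresh checks make that unlikely. Look at how one medium change does two jobs, ending survival support and beginning differentiation. The right hour for one needn't be right for the other, and a signal that reaches developing cells later can favour a different set of fates.

By tying Geltrex to inhibitor removal, you've chosen a schedule that gives epiblast-like or amniotic cysts without germ cell-like cells in mTeSR too. You would blame Essential 8 for an absence that the delay is enough to explain. ISL1 staining wouldn't validate the run, because amnion-like cells can form on either schedule.

It takes an early overlay, around 2 hours after seeding, to get germ cell-like cells reliably alongside them. Why remains an open question, but Essential 8 does work in 96-well plates at your density with an overlay at 2.5 hours. Mix the 4% Geltrex cold, include 10 µM Y-27632, and apply it gently at that time. Switch to inhibitor-free overlay 24 hours after seeding, continue daily, and look for a few percent triple-positive cells on day 3.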